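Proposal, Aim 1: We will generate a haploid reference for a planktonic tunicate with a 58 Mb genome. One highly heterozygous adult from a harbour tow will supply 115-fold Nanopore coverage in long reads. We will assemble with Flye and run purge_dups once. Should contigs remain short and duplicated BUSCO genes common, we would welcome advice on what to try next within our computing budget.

Review: The only corrective step comes after the stage at which the damage occurs. When conflicting inputs have shaped a structure, removing surplus parts does not reverse the decisions made during construction.

In this aim, the conflict is between the animal's two haplotypes. Flye will tend to end contigs where they diverge and report both alleles. Further purging might lower duplication, but those ends would remain, and the applicants could wrongly decide that their reads were too short.

I recommend using the flagged haplotigs, the redundant allelic contigs, to filter the reads. Align reads with LAST and last-split to the entire draft, so that both alleles compete for them. Drop those assigned to haplotigs, retain everything else, and run Flye afresh. Filtered regions should still have nearly 60-fold coverage, though the purging cutoffs will need resetting each round.

Continue until purge_dups finds no haplotigs, keeping every assembly. This approach has not been benchmarked against purging followed by scaffolding, so report the gain over the once-purged draft. The proposal should commit to selecting the round with the best balance of N50 and BUSCO duplication, with completeness preserved, even if that is an early one.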